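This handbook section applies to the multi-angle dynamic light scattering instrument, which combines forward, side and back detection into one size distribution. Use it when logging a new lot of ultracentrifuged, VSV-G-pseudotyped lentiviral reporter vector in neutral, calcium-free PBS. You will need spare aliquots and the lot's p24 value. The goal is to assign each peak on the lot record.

1. Measure unfiltered vector, anticipating roughly 400-500 nm. Virions lacking serum protein can cluster, so accepting only single-virion sizes misleads.
2. Add 10% serum to several vector dilutions, below pH 7.4. More serum per virion should disperse clusters, which helps identify them.
3. Run serum blanks at identical settings, because serum scatters too.
4. Filter spare portions at 0.2 µm. Dispersed vector retains its signal, whereas clusters are removed.
5. Repeat for each new formulation, because evidence for this behavior comes from one laboratory.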